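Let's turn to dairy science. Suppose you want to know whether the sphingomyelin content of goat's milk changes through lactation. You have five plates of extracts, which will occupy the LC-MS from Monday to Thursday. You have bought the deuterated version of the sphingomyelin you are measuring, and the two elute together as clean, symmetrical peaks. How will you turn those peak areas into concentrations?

Put a full calibration series on every plate, and read each sample against the acceptable curve injected nearest in time. With analyte-free calibrator matrix, fit area ratio against concentration, weighted by 1/concentration, then subtract the intercept from the sample's ratio and divide by the slope. Why bother? Even a matching deuterated standard can leave that ratio drifting, especially for sphingolipids. If Thursday's slope is a fifth steeper, Monday's curve makes Thursday's milk look a fifth richer. Drift varies between runs, so inject pooled milk throughout and check that its calculated concentration stays level.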